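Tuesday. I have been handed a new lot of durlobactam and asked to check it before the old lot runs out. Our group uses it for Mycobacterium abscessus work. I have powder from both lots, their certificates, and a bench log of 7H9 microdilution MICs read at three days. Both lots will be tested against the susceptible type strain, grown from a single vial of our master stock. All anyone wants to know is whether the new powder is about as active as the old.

Is broth good enough here? It would not be if I were looking for acquired durlobactam resistance. A strain that has lost PonA1 can look almost unchanged in broth while its agar MIC climbs more than sixteenfold, so serial isolates and variants belong on agar.

But I have one susceptible culture on both sides of this comparison. Only the powder differs, and there is no acquired resistance for broth to hide. Much weaker powder will show up as a higher MIC, so I will keep our routine assay.

I will make fresh stocks, correcting for each certificate's stated potency, and prepare twofold series side by side in 7H9. Both get the same inoculum, with growth and sterility controls. At three days I will read the lowest clear concentration, and then repeat the comparison on another day.

If the lots agree within one dilution and fit the log, I will accept the new one, noting that this check catches only gross differences. A repeated fourfold gap means checking my weighing and contacting the supplier.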